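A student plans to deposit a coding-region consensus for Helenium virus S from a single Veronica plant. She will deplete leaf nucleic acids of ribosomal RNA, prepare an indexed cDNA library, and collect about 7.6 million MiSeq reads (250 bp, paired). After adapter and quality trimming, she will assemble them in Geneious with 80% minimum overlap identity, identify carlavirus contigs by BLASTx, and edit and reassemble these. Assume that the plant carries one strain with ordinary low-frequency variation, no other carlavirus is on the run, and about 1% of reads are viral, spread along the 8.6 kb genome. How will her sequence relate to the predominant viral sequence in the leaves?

Her consensus should match the predominant viral sequence across the coding region, very probably base for base, and will be suitable for deposit.

About 1% of 7.6 million reads is 76,000 viral reads. At up to 250 bases each, these supply roughly 19 million bases, or about 2,000-fold coverage of an 8.6 kb genome. Even if trimming and overlap between mates halved the useful depth, she would have around a thousand observations at a typical position, and the reads are spread along the genome.

Could sequencing errors or wrong joins still alter the result? Errors in trimmed MiSeq reads are generally well below 1% per base, and those from reverse transcription and PCR are rarer still. To enter the consensus, the same wrong base would have to outnumber the correct one among hundreds or thousands of reads. Scattered errors cannot do that. Genuine low-frequency variants will be outvoted in the same way, as they should be in a consensus.

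The 80% overlap threshold is permissive, and would matter if related strains or other carlaviruses were present to be merged into a mosaic. Here there is one strain and no other carlavirus on the run. Plant reads are too dissimilar to form convincing overlaps, and a compact carlavirus genome lacks the long repeats that confuse assembly. An occasional chimeric read will be overwhelmed by reads spanning the correct junction.

She should recover the usual six open reading frames, encoding the replicase, three triple gene block proteins, the coat protein and the cysteine-rich protein. The extreme genome ends may be less well covered, but they lie outside the coding region she intends to report. She can annotate and deposit the sequence as the coding-region consensus of this Veronica isolate.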